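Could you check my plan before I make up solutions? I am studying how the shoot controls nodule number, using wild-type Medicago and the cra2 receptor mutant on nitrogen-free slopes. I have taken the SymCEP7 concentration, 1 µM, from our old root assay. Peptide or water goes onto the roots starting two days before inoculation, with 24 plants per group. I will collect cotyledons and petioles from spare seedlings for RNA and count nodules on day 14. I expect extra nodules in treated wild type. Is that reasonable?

Yes, go ahead at 1 µM. That concentration becomes a problem when it is placed directly on the shoot, where it gives fewer, later nodules and promotion requires 10 pM to 10 nM. Although you are sampling shoots, your peptide still enters through the roots, so the root dose applies. Dropping to 10 nM would lose the response. Your two-day lead also allows for slow entry into the root vasculature. Compare peptide with water within each genotype, and test whether those differences differ, expecting a gain in wild type alone.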